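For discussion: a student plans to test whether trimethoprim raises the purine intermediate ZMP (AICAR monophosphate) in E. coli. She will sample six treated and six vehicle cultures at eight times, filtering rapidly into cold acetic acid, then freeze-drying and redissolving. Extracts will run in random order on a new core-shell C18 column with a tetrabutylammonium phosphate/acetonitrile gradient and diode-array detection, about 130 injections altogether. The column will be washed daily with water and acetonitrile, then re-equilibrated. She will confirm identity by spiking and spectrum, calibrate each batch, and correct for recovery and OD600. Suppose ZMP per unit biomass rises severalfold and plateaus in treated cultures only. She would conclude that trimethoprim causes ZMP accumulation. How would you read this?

Trimethoprim blocks dihydrofolate reductase, depleting the formyl-tetrahydrofolate needed to convert ZMP onward, so a rise is mechanistically plausible. An earlier purine step also needs folate, which could limit supply and contribute to a plateau. The question is whether handling could create the same pattern.

ZMP could turn over or leak during harvest, but rapid filtration into cold acid limits both. It is nonvolatile and should tolerate mild acid and freeze-drying, while the recovery correction covers ordinary losses. Some ZTP might hydrolyse to ZMP, but these conditions are gentle, and producing a severalfold rise would require extensive breakdown of a large, treatment-specific pool that itself derives from ZMP. Any ZMP excreted into the medium would be missed, which would understate production without creating a false cellular increase.

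On the column, tetrabutylammonium retains the phosphate, and daily washing strips some of that reagent. Retention could therefore drift, especially on a new column. However, she re-equilibrates, calibrates each batch and randomizes injections, so drift should not track treatment and sampling time. Washing with water also helps prevent phosphate precipitating in acetonitrile. Carried-over trimethoprim absorbs ultraviolet light, but it is not an anionic nucleotide and is unlikely to match both the retention and spectrum of ZMP. The dephosphorylated riboside shares the spectrum but should elute well apart. Detector saturation is an unlikely explanation for the plateau within the calibrated range.

Finally, trimethoprim slows growth and can elongate cells, changing the relationship between OD600 and cell number. Optical density remains a reasonable proxy for biomass, though, and shape changes are unlikely to produce a severalfold error.

I would go ahead as planned and accept her conclusion that trimethoprim causes ZMP accumulation under these conditions. I am fairly confident, because the remaining risks could shift the size of the increase but are unlikely to create it.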